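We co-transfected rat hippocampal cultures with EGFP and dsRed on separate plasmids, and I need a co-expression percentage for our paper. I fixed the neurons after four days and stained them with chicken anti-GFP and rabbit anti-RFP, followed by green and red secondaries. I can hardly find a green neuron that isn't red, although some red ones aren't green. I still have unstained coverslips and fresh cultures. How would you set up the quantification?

First find out whether a neuron with only EGFP turns red in your stain. Some rabbit anti-RFP antibodies recognize both proteins, which would produce your whole pattern, including the red-only neurons. The evidence for this is limited and many anti-RFP antibodies are specific, so test yours.

1. Transfect sister cultures with each plasmid alone. Fix, stain and image them exactly as before, with all antibodies present.
2. Measure red intensity in the EGFP-only neurons, from the faintest to the brightest. This is the deciding control.
3. If they are red, repeat without the anti-RFP primary. Loss of signal points to that antibody. Remaining signal points to the secondary, bleed-through or autofluorescence.
4. If the antibody is at fault, switch to another and repeat the controls, or image native dsRed on your spare coverslips, which may miss dim neurons. To compare native and antibody signals in one cell, use a far-red secondary.
5. Choose thresholds that leave EGFP-only neurons red-negative and dsRed-only neurons detectable. Then report double-positive neurons as a percentage of all green neurons.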